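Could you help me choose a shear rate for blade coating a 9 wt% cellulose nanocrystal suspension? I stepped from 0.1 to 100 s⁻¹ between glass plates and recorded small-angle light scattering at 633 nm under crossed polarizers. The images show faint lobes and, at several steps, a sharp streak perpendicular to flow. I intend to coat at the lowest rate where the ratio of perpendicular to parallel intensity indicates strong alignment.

First find out whether that streak belongs to the suspension. Plates and optics can create one despite crossed polarizers, inflating your ratio and pointing you to the wrong coating rate.

1. Image the empty fixture with your original beam position, polarizers, exposure, and gain. Repeat around a full turn of the lower plate, and preferably the upper. A single image might catch a clear patch of glass.
2. If streaks show up, clean the glass and optics, then repeat the blanks and the sweep.
3. Mask persistent artifacts with sector widths taken from the blanks. Use one mask for all rates and treat its pixels as missing. Subtracting one blank fails when the streak varies with plate angle.
4. Plot intensity against azimuth in a fixed scattering-vector band outside the beam stop.

If the mask covers the perpendicular direction, your ratio is unavailable. Follow the lobes only where they are reproducibly identifiable, and call the rest unresolved. In either case, confirm nanocrystal alignment by birefringence or X-ray scattering before choosing the rate, since these images describe micron-scale structure.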